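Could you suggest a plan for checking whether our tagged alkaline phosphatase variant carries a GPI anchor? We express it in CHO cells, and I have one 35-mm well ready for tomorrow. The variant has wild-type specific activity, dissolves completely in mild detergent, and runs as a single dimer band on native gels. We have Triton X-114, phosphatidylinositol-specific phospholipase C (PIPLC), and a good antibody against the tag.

Use ordinary native phase separation. Denaturing with guanidine beforehand matters when a protein aggregates, since aggregates can stay aqueous despite their anchors, probably by burying the lipid. Your enzyme is a fully active, soluble dimer, so you can proceed directly.

1. Lyse the well in 400 µL of 2% Triton X-114 in PBS for 30 minutes on ice. Clear at 16,000 × g for 2 minutes at 4°C.
2. Warm to 37°C for 10 minutes, then spin unchilled at 21,000 × g for 10 minutes. Save the aqueous layer.
3. Dilute the detergent layer about twelvefold with 0.1% Triton X-114 in PBS, chill until clear, and divide it in two.
4. Give one half 8 U PIPLC, and leave both for 2.5 hours at room temperature.
5. Separate again, precipitate each phase with methanol/chloroform and 30 µg BSA, and blot equal proportions.

Enzyme-dependent loss from the detergent layer indicates an anchor. Reprobe for an endogenous anchored protein to confirm that the digestion worked.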